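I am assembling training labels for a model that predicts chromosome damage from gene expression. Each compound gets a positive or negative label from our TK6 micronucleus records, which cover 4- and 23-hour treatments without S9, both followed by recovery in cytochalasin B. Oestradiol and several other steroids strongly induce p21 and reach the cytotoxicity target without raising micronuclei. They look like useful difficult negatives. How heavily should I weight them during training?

Establish their labels before choosing weights, because a heavily weighted false negative teaches the model to dismiss the very compounds it should find.

Each label comes from a micronucleus count, and each micronucleus requires a division. High p21 suggests that cells were held back from dividing. Such cultures can satisfy the toxicity criterion while few cells pass through mitosis during treatment, and their later divisions during recovery happen without the steroid. Your records could therefore look the same whether these compounds are inactive or were removed too early. That account remains a hypothesis, but oestradiol can indeed need two days of contact to show micronuclei.

Mark these labels as unresolved and request a 48-hour treatment followed by a full recovery.

Have the laboratory plate 100,000 cells/mL one day ahead, then expose concurrent cultures for 4, 23 and 48 hours, with controls matched to each. After washout, every culture gets 23 hours in cytochalasin B at 4.5 µg/mL, giving harvests at 27, 46 and 71 hours. Densities must remain under one million cells/mL, with dilutions logged.

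From companion cultures without cytochalasin B, calculate dilution-corrected doublings as log2(final count/initial count). Choose each schedule's top concentration so that 100 × treated doublings/control doublings is near 50. For oestradiol, begin with close steps up to about 75 µM in both longer schedules. Other steroids may need far less over two days.

Label a compound positive if any schedule gives a significant, concentration-related increase outside historical control limits at acceptable toxicity, preferably across three independent runs. Store the exposure time with the label. Assign "negative without S9" only when all three schedules are valid and negative. Recheck p21 at the end of exposure and flag persistent arrest as uncertainty, since it cannot establish a positive.

Support for 48 hours is thin and concerns oestradiol, so let each steroid's retest decide its label. Then tune the weights.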